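Processing that wrecks a sample can leave intact the small part an assay relies on. In expansion microscopy, brain sections are digested overnight with protease before being swollen in a gel. Further antibody staining sounds hopeless, but it can markedly improve the image, possibly because binding sites or pieces of the earlier antibody remain.

Likewise, biochemists expect the detergent Empigen to break indirect links between proteins and RNA. One assembly, the exon junction complex, closes around its RNA and withstands the wash, so it can be recovered without crosslinking. In each case the straightforward measurement works after it was assumed impossible.

A typical request to our facility runs as follows.

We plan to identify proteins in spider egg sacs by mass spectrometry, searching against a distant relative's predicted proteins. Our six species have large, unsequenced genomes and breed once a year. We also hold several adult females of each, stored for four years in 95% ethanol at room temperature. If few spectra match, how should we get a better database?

Users often propose new collecting, having excluded their stored material on its history alone. That is the same untested dismissal. The years in alcohol correspond to the protease or detergent, and the useful remnant is RNA in overlapping pieces. Its protection is of another kind, probably dehydration. Overlooking it could cost a year's wait for sequences you already own.

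We recommend building the database from those females' RNA. Spiders stored this way can give about 90% BUSCO recovery and thousands of shared single-copy genes. Retain vouchers and send a few for a pilot. We grind whole bodies over liquid nitrogen, extract with TRIzol and glycogen, sequence amplified cDNA, and predict proteins from the assembly. Egg sac proteins may be incompletely represented, so search your spectra against the pilot database before submitting the remaining species.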